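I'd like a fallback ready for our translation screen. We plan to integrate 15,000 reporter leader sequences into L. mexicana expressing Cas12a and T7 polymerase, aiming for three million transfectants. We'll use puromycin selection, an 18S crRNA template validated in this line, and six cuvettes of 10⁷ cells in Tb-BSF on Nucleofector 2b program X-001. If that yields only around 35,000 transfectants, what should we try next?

Most people would suspect the guide, but yours is already validated in these cells. I would look at the distance between what the method normally delivers and what you are asking of it. A technique adopted for small jobs can fall far short on a large one while working perfectly. Troubleshooting then finds no fault, and repetition adds only small increments.

Your figure would be about one transfectant per 1,700 cells, which is normal for cutting in Tb-BSF. It gives just two or three per leader, too few for dependable rankings. You could lose weeks remaking good DNA, or face around 500 such cuvettes.

Go to the Lonza Basic Parasite Nucleofector kit, preferably from the start. Alongside Cas12a cutting it gives one transfectant per 70–100 cells, roughly 20-fold above Tb-BSF with an identical pulse. No one has established which part is responsible, so adopt its reagent, cuvette and volume together.

For each cuvette, heat-sterilize 10 µg of linearized donor and 10 µg of crRNA template in 20 µL of water. Wash 10⁸ cells in Tb-BSF, resuspend in 100 µL of kit reagent, add the DNA and pulse once. Recover in 20–50 mL, adding puromycin to 40 µg/mL after six hours while maintaining selection for Cas12a. Three cuvettes should meet your target. Order six, and let limiting dilution of a one-cuvette pilot decide how many you use.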